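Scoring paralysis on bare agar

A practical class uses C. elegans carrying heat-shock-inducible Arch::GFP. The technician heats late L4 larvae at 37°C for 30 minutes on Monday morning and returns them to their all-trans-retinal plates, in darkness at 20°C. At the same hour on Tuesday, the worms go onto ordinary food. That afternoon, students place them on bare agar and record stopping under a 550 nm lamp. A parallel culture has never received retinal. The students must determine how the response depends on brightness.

The standard analysis is appropriate. Removing retinal spoils an induced Arch experiment when it happens at heat shock or within the first few hours. The free supply apparently gives out in roughly 6 hours, well short of the 12 or so that Arch needs to become fully effective. Here the worms ate retinal for 24 hours after induction, while the protein accumulated. Once loaded, Arch remains usable for at least a further day, which covers Tuesday afternoon.

Measure the lamp's power at the agar for each setting and divide by the illuminated area. Count the crawling worms that stop, divide by the number tested, and plot this fraction against intensity. Treat the never-fed culture in the same way to establish background stopping.

As a rough guide, half should stop at 2–5 mW/mm² and most or nearly all at 11–16 mW/mm². These ranges have limited support and can vary between lines, so the class should rely on its own curve. No extra feeding or adjustment for the transfer is required.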